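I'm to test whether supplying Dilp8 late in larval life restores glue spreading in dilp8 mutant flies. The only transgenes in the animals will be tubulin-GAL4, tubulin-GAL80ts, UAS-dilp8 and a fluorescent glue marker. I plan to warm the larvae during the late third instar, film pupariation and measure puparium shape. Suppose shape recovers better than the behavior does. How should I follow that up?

Most people would first adjust the timing and strength of expression, then ask whether the right cells are covered. Is there any reason for me to do otherwise?

There would be if I were using a driver containing R18A01. That fragment of the Lgr3 gene makes drivers that impair glue spreading on their own while leaving shape normal, so they hide behavioral rescue. It is the reason to be wary of a driver built from the rescued gene's own enhancer. But my GAL4 and GAL80 both run from a tubulin promoter, and these animals carry no enhancer construct from Lgr3 or dilp8. The ordinary plan applies.

I'll begin by raising the crosses uncrowded at 18°C, where GAL80 keeps GAL4 inactive. Alongside the rescue animals I'll have the routine controls: mutants missing either GAL4 or UAS-dilp8, and larvae with functional dilp8.

Next I'll move staged larvae of every genotype to 29°C late in the third instar, since earlier Dilp8 delays pupariation. Expression takes hours to build, so I need to leave time for that. Some rescue animals will stay cool to reveal any leaky expression.

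Then I'll film each larva through pupariation, score spreading with the genotypes hidden, and divide puparium length by width. I'll report the two outcomes separately, with confidence intervals, against controls given the same temperature treatment.

If spreading lags behind shape, I'll stagger the shifts by a few hours to see whether the peptide arrives too early or too late. After that I'll check induction by measuring dilp8 transcript and try a different UAS copy number. Coverage comes last, because tubulin-GAL4 is active almost everywhere.

I'll keep this driver, set up the crosses, and treat any shortfall first as a question of timing and dose.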